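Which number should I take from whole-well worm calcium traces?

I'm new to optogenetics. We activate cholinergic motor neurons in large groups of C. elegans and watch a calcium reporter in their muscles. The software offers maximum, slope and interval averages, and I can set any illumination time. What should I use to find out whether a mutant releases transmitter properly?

Use a late interval average, divided by the peak. Illuminate for around 120 seconds, subtract the baseline and blue-light offset, then calculate (mean ΔF over 90–120 seconds)/(peak ΔF) for each well. Worms that load or prime vesicles poorly tend to score below wild type because their response gives out earlier. Their maximum can be perfectly ordinary, probably because hyperexcitable muscle makes up for the missing transmitter at first. Still check for small or delayed peaks, which can inflate the ratio. The ratio has not been validated, so first see whether it distinguishes a known release mutant from your controls.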